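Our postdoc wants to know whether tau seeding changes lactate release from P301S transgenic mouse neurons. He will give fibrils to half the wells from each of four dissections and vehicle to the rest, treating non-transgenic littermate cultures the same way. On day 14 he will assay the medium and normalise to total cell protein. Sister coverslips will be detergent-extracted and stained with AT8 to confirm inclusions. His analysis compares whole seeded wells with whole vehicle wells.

This plan is sound. The step that deserves a moment's thought is extraction, which in seeded P301S cultures washes diffuse and punctate AT8 staining out of neurons that have no inclusion. That matters when those neurons serve as healthy controls for the inclusion-bearing cells beside them, since both groups may be affected.

His controls are separate wells that never receive fibrils. Every cell in a seeded well contributes to the seeded measurement, whatever its tau looks like. The stain only has to show that seeding took, and extracted AT8 does that well.

He can proceed in the ordinary way.

1. Plate at equal density, and assign fibrils and vehicle at random within each dissection and genotype.
2. Give the sister coverslips the same fibril batch, dose and schedule as the assay wells.
3. On day 14, collect medium after the same interval since feeding in every well. Include cell-free medium as a blank, and keep samples within the range of the standard curve.
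4. Rinse and lyse the cells, measure protein, and express lactate release per unit of protein.
5. Extract, fix and stain the coverslips together, and image them with identical settings. Confirm that seeded P301S cultures contain inclusions, using the vehicle coverslips to judge background.
6. Calculate the seeded-minus-vehicle difference for each dissection, and treat dissections as the replicates. Compare that difference between genotypes to see whether the response depends on the transgene.

The functional effects of seeding are not the same in every lab, so he should let his own vehicle comparison establish whether anything changes. His conclusion will apply to the culture as a whole, without identifying which cells are responsible, and that is the question he asked.

There is no need for an additional stain or a cell-by-cell classification. He should run the experiment as written.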